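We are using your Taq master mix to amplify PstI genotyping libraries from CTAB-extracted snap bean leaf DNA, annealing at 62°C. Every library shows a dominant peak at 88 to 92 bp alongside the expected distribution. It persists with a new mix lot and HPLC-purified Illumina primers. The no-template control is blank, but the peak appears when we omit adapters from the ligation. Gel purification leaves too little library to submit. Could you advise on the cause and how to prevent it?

The likeliest cause is that the primers are amplifying bean mitochondrial DNA, which a total CTAB extract includes. In common bean PstI libraries this can give a dominant product near 90 bp, probably because the long Illumina primers anneal partially to it. Your controls exclude adapter dimer and argue against ordinary primer dimer. Less likely, the extracts or ligation reagents carry a contaminating amplicon, or the peak is a bean fragment already present before PCR.

To distinguish these, amplify undigested bean DNA with both primers and with each alone, alongside an extraction blank taken through ligation. Run some unamplified ligation too. A peak from undigested DNA with a clean blank supports mispriming, a positive blank indicates contamination requiring fresh reagents, and a peak before PCR calls for bead cleanup after ligation. Cloning and sequencing the band will identify it.

To destabilize partial matches, use two-step PCR with full-length primers: 95°C for 2 minutes, cycles of 95°C and 72°C for 20 seconds each, then 72°C for 5 minutes. Use a hot-start enzyme, about 0.2 µM of each primer and the fewest cycles that give enough library, up to about 24. Also deplete organelle DNA by resuspending frozen, ground leaf in 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol, which dissolves organelle membranes. Spin at 200 g for 10 minutes, discard the supernatant and extract the nuclear pellet. Check that the peak shrinks before size selection. If it persists, change the primers' 3′ ends, with matching adapters if needed, and confirm sequencing compatibility with your facility.

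To rescue existing libraries, pool them and replace the gel with one or two 0.9x bead cleanups, testing an aliquot first. If yield is short, combine several parallel PCRs, since extra cycles favor the small product.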